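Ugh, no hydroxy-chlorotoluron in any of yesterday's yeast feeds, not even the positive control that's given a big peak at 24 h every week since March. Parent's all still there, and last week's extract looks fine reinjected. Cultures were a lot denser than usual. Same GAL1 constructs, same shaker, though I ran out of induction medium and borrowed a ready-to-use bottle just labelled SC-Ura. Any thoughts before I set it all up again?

The borrowed SC-Ura almost certainly contained glucose. Ready-to-use medium usually has 2%, which represses GAL1 and gives faster growth than galactose, explaining both the dense cultures and the failed positive control. Ask the owner or dip a glucose test strip in the bottle to confirm.

For the repeat:

1. Make fresh SC-Ura with 2% galactose, using a filter-sterilised stock. Check that the base powder doesn't already contain glucose.
2. Grow your usual precultures, spin them down and wash once in sterile water or induction medium to remove leftover glucose.
3. Resuspend at your normal starting OD, then induce and feed on your usual schedule.
4. If you can't establish what was in the bottle, run one extra positive control in it. A peak only in the fresh medium settles the matter.

If you still have yesterday's cells, you could wash some and dilute them into galactose medium to save a preculture, though they may induce more slowly. Just adding galactose to the borrowed medium won't work reliably, because glucose overrides it.

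Should the control also fail in fresh galactose medium, restreak from the glycerol stock and try another batch of galactose. I'd expect the peak to come straight back, though, so go ahead with the full set.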